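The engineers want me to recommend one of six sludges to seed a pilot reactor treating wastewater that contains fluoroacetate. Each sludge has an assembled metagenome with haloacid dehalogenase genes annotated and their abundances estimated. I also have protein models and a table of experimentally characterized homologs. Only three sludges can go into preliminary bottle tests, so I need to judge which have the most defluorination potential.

Any sludge ranking depends on which genes I count as defluorinators. Counting tight simulated halide pockets or members of a favored clade would carry unreliable calls into every total. Neither separates the activities, which depend partly on the C-terminus and other residues beyond the active site.

I'll therefore score complete proteins first. After structure-aware alignment with the characterized positives and negatives, ends included, I'll one-hot encode variable sites and train a cross-validated, 1,000-tree random forest. Truncated genes stay unclassified. I'll check performance on excluded clusters alongside a nearest-homolog rule. If both are poor, I'll bottle the three most dissimilar sludges.

Otherwise, I'll sum the normalized abundances of genes scoring above about 0.8 in each sludge, then test the top two and one lower-ranked source. That sum is only a rough guide. The classifier has little prospective support, genes may go unexpressed, and other enzyme families also defluorinate. My final recommendation will rest on fluoride release from the actual wastewater, measured by ion chromatography against killed-sludge controls.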